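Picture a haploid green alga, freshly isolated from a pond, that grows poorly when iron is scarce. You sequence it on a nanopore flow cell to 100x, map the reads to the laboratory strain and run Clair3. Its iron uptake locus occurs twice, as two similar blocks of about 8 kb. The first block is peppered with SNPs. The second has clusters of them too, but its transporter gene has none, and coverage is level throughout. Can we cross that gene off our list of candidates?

A read maps wherever it fits best, which need not be where it came from. When long copies carry many variants, even accurate reads can trade places. Coverage stays level, the true allele is diluted, and Clair3, like most callers, may say nothing. So keep that gene listed as unresolved. Look for mixed bases in both blocks. Then rebuild each from reads reaching unique flanking DNA, or assemble across it, and compare that sequence with the reference. Try Medaka too, although evidence that it rescues such SNPs is thin.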